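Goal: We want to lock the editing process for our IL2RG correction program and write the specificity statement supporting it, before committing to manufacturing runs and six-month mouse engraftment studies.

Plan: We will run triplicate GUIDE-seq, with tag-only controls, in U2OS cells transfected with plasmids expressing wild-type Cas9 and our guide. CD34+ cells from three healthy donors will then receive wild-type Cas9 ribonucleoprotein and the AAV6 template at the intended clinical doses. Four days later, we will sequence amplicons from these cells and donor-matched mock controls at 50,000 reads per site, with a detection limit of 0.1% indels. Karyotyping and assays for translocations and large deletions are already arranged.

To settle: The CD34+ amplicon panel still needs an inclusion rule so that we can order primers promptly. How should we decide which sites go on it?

Our specificity statement can only cover sites we amplify, so an omission costs us much more than a spare primer pair. Plasmid expression in U2OS should expose the genome to Cas9 for longer than ribonucleoprotein will in CD34+ cells. We therefore expect GUIDE-seq to find most strong sites, along with many that prove negative in our product. Both systems use wild-type Cas9, so the enzyme itself introduces no mismatch, and the tag-only controls should account for spontaneous breaks.

The difficulty is at the weak end of the list. GUIDE-seq reports only breaks that take up a tag, in cells that tolerate transfection and remain until harvest. Breaks repaired without the tag are invisible. A real but infrequently cut site may thus appear in one replicate or none, and its read count may poorly predict its rank in blood progenitors, where chromatin and repair differ. Taking the top twenty, or requiring two replicates, could discard sites we need. U2OS also cannot reveal a site created by a variant it does not carry.

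A similar limit applies to our day-four cells. Most will be progenitors, and the stem cells that engraft will supply only a small share of the DNA. A rare edit could matter greatly if it gives one of them an advantage, which argues against dismissing weak candidates. Depth is adequate, since 0.1% is fifty reads out of 50,000, assuming enough input genomes. Large deletions and translocations can escape these amplicons, but we have already arranged assays for them.

We should include every site with a recognizable guide match that appears in any GUIDE-seq replicate above the tag-only background, regardless of rank or gene annotation. As our one safeguard against missed sites, we should add computational matches with up to three mismatches, or up to two with a bulge, including those created by common human variants. Those primers can be ordered now. We can be reasonably confident that this panel will catch appreciable editing, and it will support a statement about indels at or above 0.1% at the nominated sites in bulk CD34+ cells from three donors.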